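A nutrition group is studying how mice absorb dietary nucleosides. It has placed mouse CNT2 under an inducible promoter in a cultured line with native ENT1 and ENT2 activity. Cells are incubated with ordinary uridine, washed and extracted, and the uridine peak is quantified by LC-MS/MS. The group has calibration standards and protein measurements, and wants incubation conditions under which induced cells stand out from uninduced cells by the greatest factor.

Each peak arises from all the unchanged uridine left in the cells, whatever its source. Let E be endogenous uridine, B the added uridine retained through background routes, and T the extra retained after induction. Assuming induction leaves E and B unchanged,

R = (E + B + T)/(E + B) = 1 + T/(E + B).

An inhibitor therefore improves R only if it multiplies T by more than it multiplies E + B. Dipyridamole closes both equilibrative routes, which are exits as well as entrances, so it may enlarge E alongside T. If T doubles while E + B quadruples, R − 1 halves.

Trapping is an untested explanation, and experience with CNT3 may not transfer, so measure R directly. Run induced and uninduced cells without inhibitor, with 50 nM nitrobenzylthioinosine (the ENT1 blocker to try first), and with 5 µM dipyridamole. Estimate E from substrate-free blanks in each condition, but leave it unsubtracted, since a small remainder makes R unstable. Select the highest R.

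For a foreign substrate such as gemcitabine, E vanishes and fuller blockade may win. Each substrate therefore needs its own comparison.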